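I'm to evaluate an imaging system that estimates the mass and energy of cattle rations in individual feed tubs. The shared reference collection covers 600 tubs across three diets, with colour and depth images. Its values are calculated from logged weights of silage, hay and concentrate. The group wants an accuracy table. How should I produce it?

What I'd be calling truth is really arithmetic on a log. Whenever entries are combined like that, a rare, enormous recording error survives into the result and gets attributed to the instrument under test.

An extra zero on the concentrate would inflate both mass and energy. The system would seem to underestimate badly, and a few such tubs could set the agreement limits for all 600. I only suspect this of the collection, but I could reject usable equipment by not checking.

I'll therefore leave the predictions unopened while I list quartiles and extremes, ask whether each total fits in a tub, compare each feed with its usual allowance, and verify the sums. Flagged tubs get an image check. Weights change only with independent evidence, followed by recalculated mass and energy. Real large rations stay, and irreparable records leave the corrected version. My table will give mean absolute error and agreement limits under both original and corrected labels, with a count of edits and exclusions.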